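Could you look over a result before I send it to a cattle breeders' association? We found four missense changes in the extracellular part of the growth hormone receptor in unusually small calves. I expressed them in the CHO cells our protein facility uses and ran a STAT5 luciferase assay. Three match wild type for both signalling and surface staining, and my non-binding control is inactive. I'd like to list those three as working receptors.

That list could clear a receptor that fails in the calf. Production cells can make a defective variant signal and reach the surface normally, perhaps by folding it better. Your non-binding control cannot reveal this.

Repeat the same assay in liver-derived cells, ideally bovine, and an unrelated non-production line. Set cut-offs in each from benign and damaging controls, and if you have a mild folding mutant, check that it fails. List only variants that pass in both. Evidence for such masking is slim and comes from human cells, so this comparison is your check.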